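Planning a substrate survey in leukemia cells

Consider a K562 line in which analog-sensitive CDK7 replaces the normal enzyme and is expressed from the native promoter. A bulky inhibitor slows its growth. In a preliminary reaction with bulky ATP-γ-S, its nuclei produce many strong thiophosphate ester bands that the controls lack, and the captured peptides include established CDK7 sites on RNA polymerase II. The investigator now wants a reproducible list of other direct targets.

A substrate appears in such a survey only if it acquires enough thiophosphate to be detected. Sensitivity to an inhibitor does not ensure this, because the kinase may be scarce or its sites already occupied. When specific labeling is faint and established substrates are missing, the first remedy is to express additional analog-sensitive kinase in the knock-in and confirm association with its partner.

In this example, the preliminary reaction has settled the matter. Native CDK7 gives strong, specific labeling and recovers a known substrate. The investigator should use the line unchanged, which also avoids the spurious targets that overexpression can introduce.

The survey follows the ordinary design. Prepare two or more replicates, each containing about 1 mg of nuclear protein, and label them under the conditions that already worked. Process wild-type nuclei with analog and edited nuclei with ordinary ATP in parallel. Accept sites that occur in every experimental sample and in no control. Follow up important candidates with inhibitor-treated cells and purified kinase, remembering that absence from the list does not exclude a protein as a substrate.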